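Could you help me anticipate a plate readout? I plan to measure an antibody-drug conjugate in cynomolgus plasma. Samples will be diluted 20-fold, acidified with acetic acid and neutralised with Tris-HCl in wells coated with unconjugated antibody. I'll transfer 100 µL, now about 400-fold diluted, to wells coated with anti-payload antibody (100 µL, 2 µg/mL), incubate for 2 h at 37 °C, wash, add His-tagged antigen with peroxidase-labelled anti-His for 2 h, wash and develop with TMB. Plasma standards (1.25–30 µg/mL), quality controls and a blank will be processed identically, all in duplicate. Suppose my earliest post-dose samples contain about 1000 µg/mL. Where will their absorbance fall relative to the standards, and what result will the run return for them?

I'll follow the conjugate through. Acid frees it from any anti-drug antibodies, which the unconjugated antibody coat can trap on neutralisation, leaving the conjugate in solution. Adsorption or acid-induced payload loss should affect standards too, and the samples would have to lose about 97% more, proportionally, to fall within range. After 400-fold dilution, I transfer about 250 ng per well, against 7.5 ng for the top standard. The capture well holds at most 200 ng of antibody, only partly active, so it will probably approach saturation.

Could that excess cause a hook effect? Uncaptured conjugate would have to compete for the tagged antigen, but it is washed away before the antigen arrives. What remains is a heavily loaded surface, which should recruit at least as much peroxidase as the top standard. Free payload could compete for capture, but so soon after dosing it should be a tiny fraction of the conjugated payload.

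I therefore expect absorbance above the 30 µg/mL standard, at the assay's plateau or the reader's limit. The run will return these samples as above the upper limit of quantification, with no valid concentration. I'd predilute them 100-fold in blank plasma, to about 10 µg/mL, and run a matching dilution control.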